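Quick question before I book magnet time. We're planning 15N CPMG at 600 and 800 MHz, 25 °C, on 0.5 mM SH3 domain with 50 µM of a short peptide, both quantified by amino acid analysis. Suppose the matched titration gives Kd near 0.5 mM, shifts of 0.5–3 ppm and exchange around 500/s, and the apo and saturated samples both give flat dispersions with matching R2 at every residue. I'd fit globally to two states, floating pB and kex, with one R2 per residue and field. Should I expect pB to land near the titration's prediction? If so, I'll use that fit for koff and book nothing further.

With 500 µM protein, 50 µM peptide and a Kd of 500 µM, the binding quadratic gives about 24 µM complex. The observed species is the protein, so the predicted pB is about 4.9%. That is a comfortable minor population for CPMG, and amino acid analysis makes a large concentration error unlikely.

What matters most is whether the fit can separate pB from the shift differences. If every residue were in fast exchange, it would determine only the product of the populations and the squared shift, and a floated pB would mean little. Taking your shifts as nitrogen shifts, 0.5 to 3 ppm corresponds to about 190 to 1,150 rad/s at 600 MHz and 250 to 1,530 rad/s at 800 MHz. Against a kex of 500/s, the residues run from moderately fast through intermediate to fairly slow exchange. The large shifts constrain the forward rate, pB times kex, at about 24/s, while the curve shapes and field dependence across the other residues constrain kex. A global fit should therefore separate the two. Exchange contributions should range from a few per second to about 20/s, which is readily measurable for a small domain at this concentration.

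A single R2 per residue and field could bias the result if the bound state relaxed much faster, but your apo and saturated values match. Additional millisecond motion within either state could contaminate the dispersions, but both endpoints are flat. Those controls also argue against troublesome self-association. They cannot exclude every fleeting binding intermediate, though nothing here calls for a third state.

For the conversion, kex is koff plus kon times the free peptide concentration, so koff equals kex multiplied by one minus pB, or about 475/s. This is forgiving, since moving pB from 4% to 6% at fixed kex changes koff by only about 2%. Its uncertainty will come mainly from kex itself.

On those suppositions, yes, I expect pB near 5%, within the combined uncertainty of the fit and titration. Use that fit for koff and book nothing further.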